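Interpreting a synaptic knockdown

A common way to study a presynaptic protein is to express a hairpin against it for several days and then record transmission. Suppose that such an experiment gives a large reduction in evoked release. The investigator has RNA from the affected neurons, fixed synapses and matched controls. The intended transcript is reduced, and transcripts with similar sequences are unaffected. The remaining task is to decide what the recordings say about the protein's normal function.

These checks cannot establish that only one gene was perturbed. Prolonged knockdown can also deplete the target's functional partners, sometimes nearly as much as silencing them directly. In fly motor neurons, for example, expect Rbp RNAi to remove about half of unc-13 mRNA and to lower cac and Rim.

Partners therefore belong among the primary readouts. List those whose loss could mimic the phenotype, and assay them in sorted neurons. Calculate E^(control Ct − knockdown Ct), where E is the per-cycle amplification factor, and divide by the geometric mean of the same quantity for stable reference genes. Use enough biological replicates to detect a 30–50% reduction. Regard a partner as intact only when its confidence interval excludes a meaningful loss, and verify reductions by staining at active zones.

When a partner declines, describe the result as a combined perturbation. An independent hairpin tests for off-target silencing, while restoring the partner tests its contribution. Evidence for such coupling is limited to one neuron class, so it must be measured afresh in other systems.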